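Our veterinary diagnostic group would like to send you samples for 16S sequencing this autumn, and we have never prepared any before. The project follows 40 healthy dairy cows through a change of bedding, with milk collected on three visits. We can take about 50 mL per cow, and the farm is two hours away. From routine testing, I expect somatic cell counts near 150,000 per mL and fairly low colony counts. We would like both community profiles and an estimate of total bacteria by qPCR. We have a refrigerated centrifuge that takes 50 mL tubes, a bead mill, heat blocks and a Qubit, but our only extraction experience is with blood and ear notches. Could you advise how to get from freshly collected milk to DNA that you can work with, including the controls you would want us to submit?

I'd disperse the casein, pellet the milk fresh, remove cow DNA, then bead beat and purify. Your milk will hold roughly 1 µg of cow DNA per mL and very little bacterial DNA, so pilot this on a few cows first.

1. Wearing fresh gloves, discard the foremilk, disinfect the teats with 70% alcohol and collect into sterile tubes. Transport on ice without preservative and process within 24 hours.

2. Mix, and freeze 2 mL untreated for total qPCR, because host depletion also removes DNA from damaged bacteria.

3. Add 4 mL of 0.5 M EDTA, pH 8, to 36 mL of milk and mix for 10 minutes to disperse casein. Always do this before spinning, or casein clots in the pellet, and clearing it afterwards can leave less 16S signal. Spin at 10,000 g for 15 minutes at 4°C, or 4,500 g for 30 minutes if that's your limit.

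4. Remove the cream and supernatant, then wash twice in sterile PBS, since EDTA inhibits DNase.

5. Before freezing, use a kit combining host depletion with bead beating, such as QIAamp DNA Microbiome, and elute in 50 µL. If the pilot shows large bacterial losses, or you must freeze pellets, use DNeasy PowerFood without depletion. That also suits the untreated aliquots. Just before beating, digest with lysozyme and mutanolysin, then proteinase K, since beads alone can underrepresent staphylococci and streptococci. Pilot gentle and hard beating on a whole-cell mock containing these, Gram-negatives and Corynebacterium, choosing whichever best matches its known composition.

6. Store DNA at −80°C or −20°C and send at least 25 µL on dry ice, with milk and elution volumes recorded. Send it even if the Qubit reads too low, as 16S qPCR is the better guide.

For controls, include sterile water opened at the farm each visit, plus a full process blank and an aliquot of one reference milk per batch. Add a diluted whole-cell mock community, introduced after depletion because preserved cells may not survive it. Send bedding from each visit too, extracted separately from the milk.

Use one kit lot, randomize cows across batches, and work away from your diagnostic cultures and PCR products, as contamination can easily dominate these samples.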